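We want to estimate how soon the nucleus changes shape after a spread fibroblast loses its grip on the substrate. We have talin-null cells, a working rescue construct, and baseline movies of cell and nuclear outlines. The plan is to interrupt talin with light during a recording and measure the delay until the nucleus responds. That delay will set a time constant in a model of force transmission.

The observed delay includes both the time to disconnect talin and the nuclear response. We therefore need a link that holds beforehand, opens promptly and stays open.

**Holding.** At constant load, bonds with mean lifetime τ disappear as dS/dt = −S/τ, so the surviving fraction is S = exp(−t/τ). For dark AsLOV2-Zdk2, τ is roughly 170 seconds at 11 pN and 75 seconds at 16 pN. About 70% and 45%, respectively, survive a minute. A covalent link is thus unnecessary at talin-scale loads, although sustained loads near 20 pN may defeat this pair.

**Opening.** Weak blue light releases the pair. Tension cannot be trusted to release PhoCl or PhoCl2c quickly, even under violet light hundreds of times stronger. Any such lag would be wrongly assigned to the nucleus.

**Staying open.** In a simple model with rebinding time r, the fraction of opened links still open after a pulse interval Δ is exp(−Δ/r). V416L roughly triples r, so an interval leaving 37% open with wild type leaves about 72% open. Fast-rebinding I427T works against us.

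The procedure follows from these requirements.

1. Split talin-1 after residue 447, making head–mCherry–AsLOV2(V416L) and Zdk2–YPet–rod.
2. Confirm that the chains rescue null cells in darkness together, but not singly.
3. Record at 514 and 561 nm, since 488 nm would start release early.
4. Apply repeated 458 nm pulses, initially near 3 mW/cm² with four scan iterations. Reduce Δ if needed, keeping exposure harmless to controls.
5. Require no response from identically lit AsLOV2 carrying C450A, L514K, G528A, L531E and N538E.
6. Check that the rod moves inward from the stationary head, area falls within tens of seconds, and unlit adhesions persist.
7. Measure the nuclear delay from the separation of the colors.

Support is limited to two proteins in cultured cells, so verify release in every cell you fit.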